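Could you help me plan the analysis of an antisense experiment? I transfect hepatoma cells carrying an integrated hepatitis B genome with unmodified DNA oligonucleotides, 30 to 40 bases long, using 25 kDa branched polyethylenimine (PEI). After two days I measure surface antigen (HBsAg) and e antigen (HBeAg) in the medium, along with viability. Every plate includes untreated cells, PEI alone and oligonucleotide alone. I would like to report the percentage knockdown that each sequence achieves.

You need one more control first: a non-targeting oligonucleotide of the same length, complexed with PEI. Short DNA and branched PEI together can lower secreted HBsAg without any targeting, while viability and HBeAg stay normal. PEI alone, naked DNA and PEI with plasmid all miss this effect, so your present layout would credit it to your sequences.

1. Anticipate the background from length. At 30 to 40 bases, expect to lose half the HBsAg or slightly more. Expect a dose-dependent loss at 20 bases and none at 10. The evidence is thin and mostly from one cell line, so measure your own baseline.

2. Match the non-targeting complex for length, strandedness, backbone, dose and PEI-to-DNA mass ratio. If it suppresses HBsAg, scrambling it again is unlikely to help.

3. Titrate targeting and control complexes side by side. At your lengths the background can be nearly flat across doses, so using less may not remove it.

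4. Repeat with another carrier, confirming uptake with a fluorescent oligonucleotide. Prefer a carrier whose control stays close to untreated cells.

5. Calculate specific knockdown as 1 − T/C, where T is the targeting signal and C is the matched control signal. If T were 30% of untreated and C were 40%, an apparent 70% knockdown would be only 25% specific. The formula assumes that the effects multiply, so also report T and C against untreated cells.

6. Measure viral RNA as well as HBeAg. A sequence meant to degrade RNA should lower its transcript relative to the control and work in the second carrier. A fall confined to HBsAg and to PEI implicates the complex. Do not normalize to HBeAg until you have shown it is stable, because it also falls in some models.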